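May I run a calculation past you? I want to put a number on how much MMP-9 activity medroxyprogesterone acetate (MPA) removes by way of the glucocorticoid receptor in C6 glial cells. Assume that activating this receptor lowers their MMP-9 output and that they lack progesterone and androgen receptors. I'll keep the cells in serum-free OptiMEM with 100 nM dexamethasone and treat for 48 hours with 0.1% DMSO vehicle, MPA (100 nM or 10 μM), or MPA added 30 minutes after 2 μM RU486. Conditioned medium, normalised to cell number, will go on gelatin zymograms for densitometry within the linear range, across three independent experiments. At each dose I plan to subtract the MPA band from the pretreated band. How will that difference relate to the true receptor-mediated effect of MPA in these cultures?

I'll follow what a cell experiences. Before MPA arrives, it is already in 100 nM dexamethasone, roughly ten to twenty times the receptor's dissociation constant. Most of its glucocorticoid receptors are active, and its MMP-9 output is being repressed. Adding 100 nM MPA changes little. At 10 μM, MPA displaces much of the dexamethasone, but that swaps a strong agonist for a weaker one, so output stays low or even rises somewhat.

A pretreated cell has a different experience. During those 30 minutes and afterwards, RU486, at twentyfold excess and with high affinity, displaces dexamethasone. Repression lifts over the following hours, and MMP-9 accumulates for the rest of the two days. This would happen even if MPA were never added, so the subtraction credits MPA with dexamethasone's effect.

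Could RU486 also alter MMP-9 on its own? Progesterone and androgen receptors are absent, and although partial agonism at the glucocorticoid receptor could reduce the rebound, it would have to repress nearly as well as dexamethasone to abolish it, which is unlikely. Competition matters more at the high dose, where MPA is in fivefold excess over RU486 and may reclaim some receptors.

I therefore expect your difference to greatly overestimate MPA's true receptor-mediated effect, which is close to zero in these cultures. At 100 nM it will mostly measure relief of dexamethasone repression, and at 10 μM it will measure the same thing, possibly reduced by incomplete blockade. The giveaway will be MPA bands near vehicle and pretreated bands above vehicle. I would omit dexamethasone, allow its effects to wash out, and add an RU486-only arm. Then calculate (vehicle minus MPA) minus (RU486 alone minus RU486 plus MPA), checking that blockade holds at 10 μM.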